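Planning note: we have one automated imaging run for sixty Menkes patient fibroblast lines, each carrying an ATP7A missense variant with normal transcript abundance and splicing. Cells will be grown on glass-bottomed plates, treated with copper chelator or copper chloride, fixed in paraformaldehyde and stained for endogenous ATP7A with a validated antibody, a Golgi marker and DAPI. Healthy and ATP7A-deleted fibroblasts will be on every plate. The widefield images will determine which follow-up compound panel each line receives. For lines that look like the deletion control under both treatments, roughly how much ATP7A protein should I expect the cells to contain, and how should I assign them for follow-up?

Normal transcript abundance and splicing make a lack of message unlikely, but say little about the fate of the protein. Some missense variants misfold and are degraded, leaving very little. Others are held in the endoplasmic reticulum and persist in substantial amounts. The question is whether your images would separate these cases.

Endogenous ATP7A is not abundant, and it is easy to see in chelator-treated healthy cells largely because it is concentrated in the trans-Golgi network. Spread the same amount over ten or twenty times the area and the signal per pixel falls correspondingly. In widefield images of fixed fibroblasts, that can leave it within the variation in autofluorescence and nonspecific staining. An ER-retained variant would also stay dispersed under both treatments, so the two conditions would not provide independent evidence of absence.

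Antibody validation and the deletion control establish specificity and background, but not the detection limit for diffuse protein. Copper-treated healthy cells give some indication, although their ATP7A may remain in visible vesicles. Integrating whole-cell intensity helps only if the total signal exceeds background variation between lines, which you have not established. A substitution could also disrupt the epitope, but that should affect only the few variants in or near it.

The ambiguity matters because degraded protein points towards stabilizing compounds, whereas plentiful, retained protein points towards correcting folding and ER export. Assigning both to one panel could make a rescuable line look unresponsive.

These lines could therefore contain anything from almost no ATP7A to roughly normal amounts, and calling them protein-deficient from the images carries a real risk of misassignment. Run the imaging as planned, but label this group "no detectable localized signal" and immunoblot it before choosing panels, alongside the deletion control and a dilution series of healthy lysate. Send depleted lines to the stabilization panel and those with substantial protein to the folding and trafficking panel.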